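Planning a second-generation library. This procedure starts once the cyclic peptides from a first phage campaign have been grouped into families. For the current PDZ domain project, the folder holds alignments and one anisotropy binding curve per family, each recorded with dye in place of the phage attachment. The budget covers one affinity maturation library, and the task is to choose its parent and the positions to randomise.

A labelled peptide's binding curve describes the whole conjugate, including its dye. Even at the former phage junction, a dye can weaken binding a hundredfold, though nobody can say from these curves whether it has.

1. Postpone the library design, since the best parent may currently rank last.
2. Measure each family's representative unlabelled by surface plasmon resonance, to remove the dye's contribution. Include families with one member, which have no relatives to expose a misleading result.
3. Choose the parent from those affinities before choosing positions to vary, because the whole library inherits that decision.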